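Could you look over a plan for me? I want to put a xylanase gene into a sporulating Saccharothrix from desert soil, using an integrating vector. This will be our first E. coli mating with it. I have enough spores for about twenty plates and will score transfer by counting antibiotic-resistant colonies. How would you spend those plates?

Most people would put them all into soy flour mannitol agar with donor ET12567/pUZ8002. The trouble is that twenty blanks under one condition say little about any other. Streptomyces sp. MC1 produces no recipients carrying plasmid pSC001 on that agar, despite growing there, but does produce them on casein starch agar. On the latter, S17-1 is typically a 10- to 30-fold better donor for MC1. Whether Saccharothrix leans the same way is something your own plates must settle.

Allocate five plates to each of the four combinations of those agars and donors, using four for matings and one for a donor without the vector. Supplement all with 10 mM MgCl₂, and give each 10⁷ heat-treated, pregerminated spores and 10⁷ washed E. coli. After 14–20 hours at 30 °C, overlay with nalidixic acid and your selective antibiotic at doses checked against the isolate.

Score at ten days, when the controls should still be clear. Purify candidates, unusual ones included, and confirm both ends of the insertion by PCR. Stay with the conventional combination if it meets your needs, and move to the highest verified yield if it falls short.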